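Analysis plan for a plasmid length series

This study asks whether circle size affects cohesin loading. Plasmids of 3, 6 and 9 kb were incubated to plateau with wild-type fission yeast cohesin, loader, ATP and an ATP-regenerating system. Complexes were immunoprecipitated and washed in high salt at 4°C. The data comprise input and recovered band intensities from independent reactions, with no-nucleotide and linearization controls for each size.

The standard readout counts circles surviving cold salt as loaded, which overestimates loading when blocked hydrolysis leaves DNA enclosed in a stalled cohesin–loader intermediate. Here, every loading reaction uses wild-type protein with continually replenished ATP, so nothing holds complexes at that stage. An extra warm salt incubation is unnecessary for this comparison.

We will calculate recovered DNA divided by input for each plasmid, subtract its no-nucleotide background, and confirm topological binding from release upon linearization. Sizes will be compared using means and confidence intervals across independent reactions.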